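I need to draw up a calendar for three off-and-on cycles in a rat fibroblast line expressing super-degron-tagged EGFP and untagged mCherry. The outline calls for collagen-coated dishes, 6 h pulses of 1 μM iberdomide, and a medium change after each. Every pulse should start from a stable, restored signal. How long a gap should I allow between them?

Any gap I choose presumes that the previous pulse finishes at the medium change. With a heavy exposure that may be false, perhaps because cells hold on to some drug, and each cycle would then inherit part of the last.

In mouse lines, 0.1–1 μM gives a misleading upturn at 3 h followed by a downturn by 6 h, apparently regardless of a second wash. I don't know that rat cells do likewise. If they do, timing the next pulse from the first brightening would start it from an unstable level, and I might read shrinking responses as adaptation.

The calendar therefore has to wait for a dose that permits recovery. In mouse cells that is about 10 nM, which depletes at almost the same speed and restores roughly 70% from 3 h through 24 h. I'll run one cycle at 1, 3, 10 and 30 nM, with washed vehicle controls, sampling at 0, 3, 6 and 24 h. I'll take the lowest effective dose without a downturn, and set the gap by when its signal levels off, even if that is short of baseline.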